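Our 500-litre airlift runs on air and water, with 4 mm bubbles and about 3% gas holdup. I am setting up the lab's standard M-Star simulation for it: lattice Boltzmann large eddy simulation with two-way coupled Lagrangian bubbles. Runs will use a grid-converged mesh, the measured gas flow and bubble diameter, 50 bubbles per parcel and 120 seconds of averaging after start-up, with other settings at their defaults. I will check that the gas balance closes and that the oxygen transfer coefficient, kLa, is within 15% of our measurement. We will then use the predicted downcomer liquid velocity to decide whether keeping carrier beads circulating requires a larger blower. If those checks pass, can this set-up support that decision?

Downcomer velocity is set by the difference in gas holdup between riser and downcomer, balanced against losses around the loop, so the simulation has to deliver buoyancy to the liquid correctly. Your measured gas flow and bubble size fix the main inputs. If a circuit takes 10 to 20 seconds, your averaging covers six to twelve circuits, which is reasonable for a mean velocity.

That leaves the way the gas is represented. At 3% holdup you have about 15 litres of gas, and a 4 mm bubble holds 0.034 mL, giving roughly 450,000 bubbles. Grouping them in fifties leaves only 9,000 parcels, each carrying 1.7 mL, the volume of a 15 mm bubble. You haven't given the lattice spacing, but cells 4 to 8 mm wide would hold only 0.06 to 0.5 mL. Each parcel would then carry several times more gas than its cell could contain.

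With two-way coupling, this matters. Putting the whole force of fifty bubbles into so little liquid could destabilise a calculation, so I need to ask whether the solver really applies all of it. If it softens that force, it also weakens what drives your loop, and refining the mesh won't restore it.

The arithmetic only raises that suspicion. The answer comes from a small set of experiments with M-Star, whose default has been to scale parcel force by the square root of the bubble count. Your liquid would receive about a seventh of the proper push. At pilot scale, that tends to leave circulation at around half its individually tracked value, with little change in kLa. The gas balance would close too, because no gas has gone missing. You could pass both checks and wrongly conclude that your blower is too small.

I would not base the decision on this set-up. Run it with one bubble per parcel, which removes the scaling altogether. Expect it to take several times longer, but 450,000 bubbles is feasible. Check the resulting downcomer velocity against a timed salt pulse at your present gas flow, then compare the prediction with what the beads need.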